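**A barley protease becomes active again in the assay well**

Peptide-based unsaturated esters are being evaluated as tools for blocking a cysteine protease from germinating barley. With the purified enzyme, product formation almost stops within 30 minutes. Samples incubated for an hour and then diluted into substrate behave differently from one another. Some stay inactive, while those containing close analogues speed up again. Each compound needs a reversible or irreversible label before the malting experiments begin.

Repeat the dilution after both a short and a long preincubation before labelling any compound reversible. A mild Michael acceptor can hold an enzyme in a tight, inactive complex for hours before bonding permanently. Progress curves count both states as inhibited, so even five half-lives taken from them may be too short a wait. Close analogues can need very different times.

1. Mix enzyme with excess inhibitor, for example 100 nM with 500 nM, and hold samples for 1 hour and 12 hours.
2. Hold a vehicle control for each duration under identical conditions. Proteases can lose considerable activity overnight, and a fresh control would credit that loss to the compound.
3. Include known reversible and irreversible inhibitors at both times.
4. Dilute each sample 100-fold into substrate at about five times Km, and record product formation.
5. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product, t is time since dilution, vᵢ and vₛ are the starting and final rates, and k is the recovery rate constant. Use the slope for straight traces.
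6. Calculate R = vₛ/v(control), using the control of the same age.

Negligible R at both times means irreversible inhibition on that timescale. R that falls towards zero earns a provisional label of slow irreversible inactivation. Substantial, stable R means reversible inhibition over the period tested. Recovery after one hour alone leaves the mechanism undetermined. Always state the preincubation time.

If R is still declining, add time points. Assuming first-order loss, the slope of ln R against preincubation time estimates the wait. The 12-hour figure rests on limited evidence and requires that enzyme and compound survive, so check each protease separately.

Finally, a reversible inhibitor can also give low recovery. Look for upward curvature, then remove free inhibitor and use native mass spectrometry to see whether an adduct survives high collision energy. Without that check, the slow bonding step remains an inference.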